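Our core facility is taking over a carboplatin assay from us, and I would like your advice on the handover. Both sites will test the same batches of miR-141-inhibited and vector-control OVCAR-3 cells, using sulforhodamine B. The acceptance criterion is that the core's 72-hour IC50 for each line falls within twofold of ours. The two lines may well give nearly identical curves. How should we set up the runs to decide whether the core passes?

Run the ordinary three-day protocol at both sites. Nearly identical curves would mislead you if you used them to argue that miR-141 inhibition has no effect on carboplatin sensitivity, since resistance in these cells is hidden at 72 hours and emerges by 120. Your criterion, though, is agreement between two measurements of the 72-hour IC50. Longer exposures would contribute nothing to that decision.

Share one drug lot and one serum lot, and agree on passage range, seeding density, dilution series and fixation procedure. Put blanks and untreated wells on every plate. Have each site perform independent runs on separate days, fixing 72 hours after dosing.

Process all the readings alike by subtracting background, scaling each line to its own untreated wells and fitting the same curve model. Then, for each line, divide the core's geometric mean IC50 by yours.

If either ratio lies outside 0.5 to 2, compare drug preparation, cell counting and staining, and rerun. If both lie within that range, sign off the handover.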